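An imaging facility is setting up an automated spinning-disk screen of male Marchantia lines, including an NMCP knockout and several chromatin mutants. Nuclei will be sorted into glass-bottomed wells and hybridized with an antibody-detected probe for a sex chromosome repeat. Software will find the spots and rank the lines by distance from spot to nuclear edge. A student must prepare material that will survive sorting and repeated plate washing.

Question 1. The usual approach is to fix firmly and validate on wild type, which can hide a failure confined to mutants. How would that distort this screen?

Answer. Formaldehyde can suppress even an abundant repeat's signal in one genotype while controls look excellent. The software would drop that line or rank it from a few unrepresentative bright nuclei.

Question 2. What should the student do before filling the plates?

Answer. She should start at 0.1% formaldehyde, using 50 µL of 16% stock per 8 mL, and test 0.3% and 1% alongside it in every line at constant time and temperature. She should count signal-positive nuclei among all intact ones, including faint signals, and choose one concentration with good DAPI outlines and high, similar detection across lines.

Question 3. Why are further checks needed?

Answer. The 0.1% value has only qualitative backing from one repeat, and light fixation might permit damage. She should confirm the compact, peripheral wild-type spot, compare nuclear size and shape before and after hybridization, and list detection rates beside the rankings.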